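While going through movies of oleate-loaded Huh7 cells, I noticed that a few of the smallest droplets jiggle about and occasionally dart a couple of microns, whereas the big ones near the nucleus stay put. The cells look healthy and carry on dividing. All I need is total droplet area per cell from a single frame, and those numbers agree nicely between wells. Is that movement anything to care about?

No, that is normal droplet behaviour, and it won't affect your measurement. Small droplets jiggle through thermal motion and jostling by the surrounding cytoplasm, and the occasional dart of a couple of microns is typical of motors carrying them along microtubules. Large droplets stay put because they are hemmed in by the crowded region around the nucleus and by their contacts with the ER and each other.

Moving a droplet within a cell doesn't change its area. A small one might blur slightly or slip out of focus in a given frame, but it contributes very little to the total: a 0.5 µm droplet has just one thirty-sixth the cross-sectional area of a 3 µm one. With healthy, dividing cells and wells that agree, you have no reason to add controls or repeat anything.

The movement would only matter if you changed what you were doing:

- If you start counting or sizing the smallest droplets, keep exposures to about 100 ms or less so that they don't smear.
- If you move to z-stacks or colocalisation, a droplet can shift between slices or channels and appear twice or offset. Fixing in 4% formaldehyde for 15 minutes solves that, provided you avoid methanol, which extracts lipid.
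- If a treatment makes droplets cluster or disperse, look over the masks, because overlapping droplets give a smaller apparent area for the same amount of lipid.

For your present purpose, carry on with single frames, using the same focal plane, threshold and time after oleate addition for every well.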